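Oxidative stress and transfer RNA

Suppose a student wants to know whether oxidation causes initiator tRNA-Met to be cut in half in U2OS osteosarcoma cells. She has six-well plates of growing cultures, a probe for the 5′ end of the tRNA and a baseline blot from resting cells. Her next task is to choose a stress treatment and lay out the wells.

The choice of reagent largely decides her answer. Cutting begins when angiogenin and related RNases separate from their inhibitor, RNH1. The products build up further when oxidation inhibits RTCB, a ligase that probably repairs the cuts.

Hydrogen peroxide inhibits RTCB without detectably freeing the RNases, making oxidation appear ineffective. Arsenite frees the RNases without detectably inhibiting RTCB. Its modest cleavage persists in the antioxidant N-acetylcysteine (NAC), so crediting it to oxidation is unsafe. Menadione produces both events, and NAC abolishes the response.

She should assign wells to vehicle, 100 µM menadione, 5 mM NAC, and both compounds together, then extract RNA at 2 hours. Adding arsenite gains nothing. On a northern blot, strong 5′ halves that vanish with NAC support an oxidative cause. Rescue should be confirmed with a non-thiol antioxidant, as NAC can react with menadione itself.

This guidance rests on single doses in one cell line, and laboratories disagree. Check it in your own cultures, also probing for the precursor tRNA-Tyr fragments that signal RTCB inhibition.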